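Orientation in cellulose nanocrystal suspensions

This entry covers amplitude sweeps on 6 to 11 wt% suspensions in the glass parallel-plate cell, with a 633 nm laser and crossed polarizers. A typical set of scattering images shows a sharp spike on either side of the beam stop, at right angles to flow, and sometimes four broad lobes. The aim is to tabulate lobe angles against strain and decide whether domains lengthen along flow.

Every image contains light scattered by the plates and optics as well as by the suspension. Even with crossed polarizers, the instrument can produce spikes that imitate aligned domains and bury weak lobes. The evidence for this is qualitative and its frequency is unknown, so check your own cell.

1. Before loading, take blanks at the beam position, polarizer settings, exposure, and gain planned for the sweep. Different settings could conceal a spike.
2. Turn the lower plate through several positions, imaging each, and preferably repeat for the upper plate. Never skip this step, because a blank tests only the patch of glass then in the beam.
3. If spikes show up, clean the optics or choose a clear position and measure again. Onset at high strain does not prove a spike is structural, since plate excursion and sample birefringence also change with strain.
4. Cover the remaining artifacts with sectors sized from the blanks. Keep them identical across compared images and count their pixels as missing, because zeros would create false dips. Subtracting a single blank cannot reliably remove something that changes with plate angle.
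5. Plot intensity against azimuth in one fixed band of q = (4π/λ)sin(θ/2), where θ = arctan(r/L), λ is the wavelength, r is distance from the beam center, and L is the sample-to-screen distance. The band must clear the beam stop and resolve the lobes.
6. Tabulate angles only when all peaks are reproducible, opposite peaks lie about 180° apart, and modest changes in mask width leave them stable. List obscured lobes as unresolved, since they may still exist.
7. Leave spikes unmasked if they are absent from every blank, survive cleaning and reloading, and follow deformation reproducibly. They indicate micron-scale structure, while nanocrystal alignment needs birefringence or X-ray support.
8. Name the artifacts, controls, and masked sectors in the caption, so readers know what was excluded. Without controls, call the spikes' origin undetermined.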